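A fungal cell can be twice its proper size while its culture grows at a normal rate. This can happen when geneticists fit a gene with an artificial off switch, even before they use it. Comparing "on" with "off" then captures only part of the gene's importance.

Cell biologists face something similar with Chlamydia, which causes chemical marks to accumulate on its host's DNA-packaging proteins. Changing the culture medium to deliver a drug reduces those marks even in drug-free controls, leaving the drug less to remove.

Each baseline has already travelled some way toward the result being sought.

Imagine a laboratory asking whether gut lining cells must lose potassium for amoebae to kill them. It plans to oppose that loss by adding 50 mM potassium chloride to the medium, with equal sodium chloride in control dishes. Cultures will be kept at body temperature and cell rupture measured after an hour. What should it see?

These controls, too, have been altered, and whatever killing they prevent is unavailable for potassium to prevent. As it happens, that much sodium chloride stops most of it, for reasons still unclear. Both sets of dishes should largely survive, inviting the mistaken verdict that the salts are interchangeable.

Switching to choline chloride won't suffice, since it also protects. The laboratory should test all three salts at doubling doses from about 1.5 to 50 mM, alongside unsupplemented cultures, and find the dose giving half-maximal protection. Potassium should get there at roughly a third of sodium's dose. That shift is the evidence for selectivity, and it should be confirmed with potassium sulfate, used at half the molarity to supply equal potassium.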